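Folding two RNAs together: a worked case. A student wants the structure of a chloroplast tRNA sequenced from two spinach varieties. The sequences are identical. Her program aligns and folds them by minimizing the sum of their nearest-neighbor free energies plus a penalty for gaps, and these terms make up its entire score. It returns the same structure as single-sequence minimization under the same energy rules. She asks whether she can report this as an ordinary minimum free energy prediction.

She can. Whether identical inputs distort a prediction depends on what the scoring system rewards.

Trouble can arise with pairwise stochastic grammars trained on diverged homologs. Such a model apparently learns that conserved positions are more likely to pair. When every position is conserved, it can add false pairs, lowering the fraction of predictions that are correct without recovering more of the true structure.

The student's score, however, consists only of folding energies and a gap penalty. Nothing in it rewards a pair for being conserved. Her sequences align without gaps, and each shared structure receives twice its single-sequence energy. Doubling every energy leaves the ranking unchanged, so agreement between the two programs is just what she should expect.

She should therefore report the structure in the usual way, giving the energy parameters, the temperature and the free energy for one molecule. There is no reason to prune pairs or apply a correction. The second variety supplies no covariation, so the result deserves the same confidence as any other single-sequence thermodynamic prediction.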